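Reading quickly, I'd have written off spiders stored for years in 95% ethanol at room temperature as empty of useful RNA. They can actually give thousands of coding sequences. Drying probably slows degradation, and overlapping scraps are enough to assemble.

I'd also have dismissed finding ubiquitin's delicate link to cysteine by mass spectrometry. But given abundant material and no reducing agent, some can withstand boiling and digestion. Both measurements get by on whatever is left.

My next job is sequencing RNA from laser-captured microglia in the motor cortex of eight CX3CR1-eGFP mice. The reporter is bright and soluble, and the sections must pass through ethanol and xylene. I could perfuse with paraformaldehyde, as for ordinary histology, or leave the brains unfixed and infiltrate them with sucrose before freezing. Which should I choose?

My only reason to fix is a presumption that processing will wipe out a strong signal, and that presumption tends to underrate what remains. The solvents are my years in the jar, or my boiling step, and I need just enough fluorescence to aim at. Fixing would sacrifice RNA yield and quality for that.

The analogies don't pick a preservative, but sucrose is known to keep these cells identifiable without aldehydes, whereas plain freezing usually leaves them faint. I'll perfuse 20 ml of buffered saline, then 20 ml of 20% sucrose, soak overnight in cold 30% sucrose, and freeze in −40 °C isopentane. My pilot should show visible cells after drying and an RNA integrity number above 8.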